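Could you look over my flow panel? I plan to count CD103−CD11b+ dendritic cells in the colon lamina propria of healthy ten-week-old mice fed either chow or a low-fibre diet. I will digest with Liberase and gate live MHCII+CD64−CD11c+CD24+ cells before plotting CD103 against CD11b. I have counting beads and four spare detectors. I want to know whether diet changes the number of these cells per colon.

Give two of those detectors to CD14 and CD26. Your final gate contains conventional dendritic cells (DCs), CD14+ DCs and atypical macrophages that lack CD64, F4/80 and CD88. Excluding CD64 leaves those macrophages in, so a change in their number would look like a change in DCs. Dumping CD14 would discard real DCs.

1. Stain CD14 and CD26 together in separate channels, with a CD26 isotype control.
2. From live MHCII+ cells, exclude anything expressing Ly6C, CD64 or CD88.
3. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells, and plot CD14 against CD26.
4. Count CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages.

The two CD14+ subsets together make up roughly 30% of the gate, but measure them in every mouse instead of applying a correction. Take matching regions from both groups, because both subsets are abundant distally and the macrophages are abundant proximally too.

Compare the diets for each of the three populations, and add only the two CD26+ populations when you report this gate's DC total.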